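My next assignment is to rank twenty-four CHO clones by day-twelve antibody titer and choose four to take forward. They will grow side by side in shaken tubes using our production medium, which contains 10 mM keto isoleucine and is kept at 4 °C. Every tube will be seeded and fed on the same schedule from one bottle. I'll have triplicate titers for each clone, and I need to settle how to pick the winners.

The obvious move is to average the replicates and sort by titer. Is there any reason not to? I know keto isoleucine can leave refrigerated medium short of riboflavin before cells see it. That would matter if I were comparing supplemented with plain medium, or calculating uptake from a plain-medium starting value.

Here, one bottle supplies every clone at the same times, so any storage loss is shared equally. I am only asking which clones produce most in this medium. I'll rank the mean titers, check replicate agreement as usual and advance the top four.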